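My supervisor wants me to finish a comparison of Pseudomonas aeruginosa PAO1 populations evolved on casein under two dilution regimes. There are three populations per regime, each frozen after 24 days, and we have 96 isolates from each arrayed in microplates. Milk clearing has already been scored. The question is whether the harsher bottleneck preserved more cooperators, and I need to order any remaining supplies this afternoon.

My main worry is the isolates that cleared milk. Some could lack RpoS, retaining LasB while scrounging the aminopeptidase PaAP. They might make up a quarter of a population, enough to swamp a bottleneck effect.

The essential purchase is therefore N-acetyl-L-glutamate (NAG), which those mutants cannot grow on as sole nitrogen. I'll stamp fresh colonies of everything onto ammonium-free M9 agar with 0.5% NAG plus 0.5% sodium pyruvate and score at 24 hours, treating weak patches as negative. M9 with 0.1% adenosine as sole carbon, read at 48 hours, will cover LasR. Both go at 37°C with wild-type, lasR and rpoS controls.

Only triple positives get called cooperators. Milk-positive, NAG-negative isolates count as cheaters, along with those failing both milk and adenosine. Those failing only adenosine stay separate as intermediates.

The screen has had little independent testing, so I'll validate every class, cooperators included, by sequencing and 24-hour casein assays. With m = ln(final CFU/initial CFU)/time, cheaters should have low m alone but m(isolate)/m(cooperator) above 1 when marked and mixed at 1:99. I must match psdR backgrounds, since those mutations independently improve peptide uptake.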